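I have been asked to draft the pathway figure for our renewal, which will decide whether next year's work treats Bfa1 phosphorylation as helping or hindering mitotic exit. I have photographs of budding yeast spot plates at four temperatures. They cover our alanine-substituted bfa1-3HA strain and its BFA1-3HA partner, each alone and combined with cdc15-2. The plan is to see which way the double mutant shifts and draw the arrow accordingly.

My arrow could point the wrong way, because a tag can reverse a genetic interaction. The precedent is thin: net1-6cdk reportedly worsens exit mutants when tagged, yet suppresses them untagged. BFA1-3HA cannot reassure me, since it would miss anything requiring both HA and the alanines.

I will put only the substitutions into native BFA1, sequence the entire gene through its stop codon, and cross that strain to cdc15-2. Then I will spot independent doubles beside single-mutant siblings, below and above their temperature limit. The figure waits for those plates.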